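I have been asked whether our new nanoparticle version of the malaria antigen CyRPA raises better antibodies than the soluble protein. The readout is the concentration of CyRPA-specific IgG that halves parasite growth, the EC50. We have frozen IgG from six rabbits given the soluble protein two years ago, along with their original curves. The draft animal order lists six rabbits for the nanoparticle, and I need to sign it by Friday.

What would a difference from the frozen samples mean? Sharing plates would take care of assay drift, but each vaccine would still have its own cohort. Potency per microgram of specific IgG can shift two- to threefold between cohorts given an identical vaccine, and I could mistake that for a nanoparticle effect. The evidence is thin and the cause unknown, so I cannot predict the direction or count on matching the breed.

So I must change the order. I will randomize one batch among nanoparticle, soluble protein on its original regimen, and negative controls. They will share a facility, an immunization period and the interval from final dose to bleed. I will fit one EC50 per rabbit and report the geometric mean ratio, with its confidence interval, from these concurrent groups alone.

The frozen IgG goes on the plates as a separate group. If it misses its original values, I will suspect drift or storage damage. If it matches them but differs from the fresh soluble group, I will suspect the cohort or vaccine lot.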